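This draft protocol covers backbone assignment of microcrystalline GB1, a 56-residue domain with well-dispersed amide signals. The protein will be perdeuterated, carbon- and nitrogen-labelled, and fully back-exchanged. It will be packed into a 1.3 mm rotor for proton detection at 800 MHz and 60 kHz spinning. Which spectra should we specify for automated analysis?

Automated assignment pieces a sequence together from matching values, so it is worth asking how many false matches are available. The more there are, the fewer connections can be trusted. Near 280 residues, the standard spectra can leave most of a membrane protein unassigned, probably because crowded amides and repeated carbon shifts permit too many solutions. GB1 has a fifth as many residues and good dispersion, and carbon matching is well established for such small crystalline domains. The ordinary set is appropriate.

1. Record (H)CANH and use it to judge sensitivity.
2. Record (H)(CO)CA(CO)NH to complete the CA links.
3. Record (H)CONH and (H)CO(CA)NH for the CO links.
4. Record (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH for the CB links.
5. Run FLYA ten times, accept shifts agreeing in at least eight runs, and review them against the spectra.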